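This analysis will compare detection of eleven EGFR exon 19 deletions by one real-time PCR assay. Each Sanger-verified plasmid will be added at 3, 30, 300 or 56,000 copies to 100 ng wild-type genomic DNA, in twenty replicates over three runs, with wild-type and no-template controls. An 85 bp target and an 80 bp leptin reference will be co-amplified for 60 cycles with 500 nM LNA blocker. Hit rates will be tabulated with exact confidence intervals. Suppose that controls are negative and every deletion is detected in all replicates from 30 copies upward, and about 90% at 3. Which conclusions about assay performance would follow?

Following the mutant molecules from the stock tube, the first place you lose them is dilution and pipetting. At an average of three copies, about 5% of wells receive none, so even a perfect assay would detect only about 95%. Your 90% fits that ceiling. A large loss to plastic would have lowered the hit rate, and a twofold error in the stock would shift the nominal copy numbers without changing the overall picture.

Next, the survivors join roughly 30,000 wild-type genome copies. Could plasmids have an unfair advantage here? They would need to enter amplification much more readily than genomic copies, which is unlikely for an 85 bp target in clean, denatured DNA. Supercoiling can even delay a plasmid, and after the first cycles both sources yield the same amplicon. The genomic background, blocker and leptin competition are already present in your test. Fragmented or fixed clinical DNA would lose some amplifiable targets, but that is a separate validation.

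Finally, wild-type molecules escaping the blocker over 60 cycles could be counted as hits. Negative wild-type controls at the same input argue against that.

You could conclude that the assay detects all eleven deletions from 30 to 56,000 copies in this background, down to about 0.1% mutant allele, with no evident differences between them. Detection at three copies, about 0.01%, is near the sampling limit. Report 30 copies as the lowest tested level with complete detection, giving exact 95% intervals of about 83–100% for 20/20 and 68–99% for 18/20.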